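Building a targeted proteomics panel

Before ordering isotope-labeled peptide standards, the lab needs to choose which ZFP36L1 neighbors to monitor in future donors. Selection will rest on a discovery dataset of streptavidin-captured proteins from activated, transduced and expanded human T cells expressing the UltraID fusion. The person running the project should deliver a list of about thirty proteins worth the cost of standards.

The panel will be only as good as the discovery labeling. Do not borrow the FLYRD18 pulse of 50 µM biotin for 10 minutes. Although effective in that line, it leaves expanded T cells without clear labeling, for reasons not yet pinned down.

1. Verify that the fusion is made, and fix the vector or transduction if it is not. Labeling requires the enzyme.
2. Prepare UltraID-GFP cultures in the same activation state. These help keep generally labeled proteins off the order.
3. Set aside transduced cells to receive matching solvent alone. Even medium with about 50 nM biotin may support background labeling.
4. Incubate bait and GFP cultures in 500 µM biotin for 16 hours at 37°C. This is the decisive step, and it gives detectable labeling with ZFP36L1.
5. For a panel meant to track rapid changes, add separate cultures labeled for 2 to 3 hours, beginning at the same dose. They recover some timing, though overall separation from controls is slight.
6. Buy standards for proteins reproducibly enriched above both controls.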